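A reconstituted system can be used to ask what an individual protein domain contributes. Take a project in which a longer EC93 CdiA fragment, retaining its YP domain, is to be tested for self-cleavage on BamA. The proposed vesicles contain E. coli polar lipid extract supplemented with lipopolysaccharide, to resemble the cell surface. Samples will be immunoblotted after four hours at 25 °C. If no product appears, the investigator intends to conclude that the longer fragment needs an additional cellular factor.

That conclusion requires evidence that the membrane permits cleavage. For the fragment lacking the YP domain, in vesicles without lipopolysaccharide, cleavage can be undetectable in polar extract and efficient in DMPC (14:0 phosphatidylcholine), even though extract supports barrel folding. The cause is unknown. The extra domain or the lipopolysaccharide might change this pattern, so a false negative is a risk to be tested.

Begin with DMPC, and compare it with a shorter phosphatidylcholine and the proposed mixture. Prepare each with BamA and as matched empty liposomes. Hold them at 25 °C, avoiding drift across DMPC's melting point near 24 °C, and measure the fraction cleaved at zero and four hours. The YP-less fragment in plain DMPC makes a useful positive control.

Examine BamA recovery, folding and orientation in any preparation that fails. Failure throughout calls for checks of the proteins and their binding, whereas nearly equal cleavage in empty vesicles calls for another lipid or temperature. Spend the day or two on this screen before proposing a missing factor.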